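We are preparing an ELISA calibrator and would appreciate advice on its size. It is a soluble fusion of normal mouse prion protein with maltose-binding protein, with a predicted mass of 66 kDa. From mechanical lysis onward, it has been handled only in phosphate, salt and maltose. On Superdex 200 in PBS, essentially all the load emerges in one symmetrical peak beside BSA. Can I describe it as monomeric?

Calibrate the column as usual, fitting log mass against elution volume for globular standards. A value near 66 kDa supports a monomer, reported as an apparent mass because shape affects elution. Peaks near BSA become suspect with detergent-treated prion aggregates, which apparently stick until micelles release them and therefore need sizing by sedimentation. Labs differ on that effect, so check it if you ever handle such samples. Your soluble fusion has never met detergent, so there are no micelles to carry it or distort scattering. Go ahead with "consistent with monomer".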